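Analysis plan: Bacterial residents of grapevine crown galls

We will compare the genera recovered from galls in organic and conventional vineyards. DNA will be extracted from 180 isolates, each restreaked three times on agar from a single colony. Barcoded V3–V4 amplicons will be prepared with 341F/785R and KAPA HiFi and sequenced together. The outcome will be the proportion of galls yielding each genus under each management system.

Primer choice depends on how much plant DNA enters the PCR. When DNA comes directly from gall tissue, 341F/785R yields almost entirely host reads, chiefly chloroplast. That situation calls for a reverse primer with a protected 3′ chloroplast mismatch, piloted first because results differ between labs.

Our templates will come from repeatedly restreaked colonies, which carry essentially no vine DNA. There is no chloroplast to suppress, and a mismatch primer would only narrow bacterial coverage. KAPA HiFi is also suitable, as there is no deliberate mismatch for it to remove.

Reads will be trimmed of primers, quality filtered, denoised, merged and classified against SILVA. Extraction blanks and no-template controls will be inspected for contamination. Each isolate will be assigned the genus of its dominant sequence, and apparently mixed cultures will be purified again. A genus will count once per gall, and comparisons between management systems will account for galls sharing a vineyard. Conclusions will apply to the culturable community.

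All 180 libraries will be prepared with standard 341F/785R as proposed.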